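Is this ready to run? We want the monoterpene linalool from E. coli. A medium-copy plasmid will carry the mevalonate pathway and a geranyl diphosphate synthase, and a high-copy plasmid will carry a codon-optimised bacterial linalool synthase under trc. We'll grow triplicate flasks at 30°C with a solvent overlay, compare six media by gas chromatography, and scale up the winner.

**Best answer:** You have reinforced every step that makes the precursor, while assuming that the one step consuming it will cope. Wherever that assumption fails, better feeding does little for output. The intermediate collects and may slow its own production.

Your consumer is linalool synthase. If it is scarce, all six media could give low titres, and you might conclude that the strain has little to offer. For a monoterpene this is only a suspicion. It comes from sesquiterpene strains, where even a codon-optimised synthase under high-copy trc can be limiting, probably in part because leftover precursor inhibits mevalonate kinase.

So compare promoters before media. Build a version with linalool synthase alone under T7 on a ColE1-type plasmid. Put each version into the same DE3 host, with the upstream genes on p15A under lacUV5, and measure product at 24, 48 and 72 hours. T7 roughly triples titre for some bacterial sesquiterpene synthases but adds only about 20% for one from a plant, so your gain can't be forecast. If the synthase was limiting, T7 should give more soluble enzyme, less precursor and more linalool. Screen your media with whichever construct produces more.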